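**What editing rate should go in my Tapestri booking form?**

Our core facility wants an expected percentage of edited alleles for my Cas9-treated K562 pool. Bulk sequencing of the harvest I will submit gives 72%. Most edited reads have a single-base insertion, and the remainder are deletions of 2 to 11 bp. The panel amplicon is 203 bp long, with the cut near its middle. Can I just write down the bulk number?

**Best answer:** Yes, put down about 72%. The bulk figure can overpromise when many edits are deletions longer than about 40 bp, because droplet assays may miss those in a short amplicon even with both primer sites intact. In that case you would plan on the small indels only. Your largest deletion is 11 bp, though, so small indels already account for all your editing. Your shortest product is 192 bp, which is an ordinary size for a panel. Book the run with the amplicon you have.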